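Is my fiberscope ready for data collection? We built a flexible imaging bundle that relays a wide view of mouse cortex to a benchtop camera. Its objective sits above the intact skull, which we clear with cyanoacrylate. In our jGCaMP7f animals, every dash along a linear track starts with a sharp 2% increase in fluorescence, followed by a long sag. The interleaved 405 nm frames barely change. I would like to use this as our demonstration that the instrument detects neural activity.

Put GFP-only mice under the fiberscope before calling that response neural. Match the skull preparation, expression pattern, illumination and track, then apply identical processing, including your reference correction.

Your bundle collects light that has passed through blood, just as an ordinary macroscope does. With the skull in place, starting to run can brighten plain GFP quickly and then dim it slowly. Such signals can reach a few percent, which covers your entire effect. Quiet 405 nm frames do not exclude this, since absorption and penetration depend on wavelength.

Calculate ΔF/F = (F − F0)/F0, with F0 taken just before each dash, and compare the groups region by region at similar speeds. Anything left in the corrected GFP average estimates your remaining artifact, and your indicator response must clearly exceed it. If that average is flat during both the rise and the sag, keep your correction. The warning rests on limited evidence, and some setups may pass.

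If you can switch to glass windows, expect most of the fast artifact to disappear and the slow sag to stay.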